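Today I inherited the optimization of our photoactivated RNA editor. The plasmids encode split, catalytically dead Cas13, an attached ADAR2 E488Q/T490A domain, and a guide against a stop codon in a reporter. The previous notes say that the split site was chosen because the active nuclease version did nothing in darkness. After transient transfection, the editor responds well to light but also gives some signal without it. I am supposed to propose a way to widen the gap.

The silent nuclease tells me less than it seems to. Cutting needed both halves, whereas this editor carries a complete, working deaminase on one. Overexpressed, that domain can edit the reporter unguided, probably wherever the RNA folds into a suitable duplex. I expect it to supply most of the background, with a small addition from the guide.

My key sample is therefore the reporter with only the deaminase-bearing half. After normalizing to a control luciferase on the reporter plasmid and matching deaminase levels, I will subtract the reporter-only value from this sample and from the complete dark sample. Dividing the first difference by the second gives the approximate unguided share. A further sample with guide added will show the guide's increment.

A large share means testing wild-type ADAR2 and E488Q beside our double mutant, which tends to increase leak along with induction. I will propose the variant with the best light-to-dark ratio and enough editing, then tune guides. This expectation comes from overexpressed reporter systems, so I will recheck it if we lower expression.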